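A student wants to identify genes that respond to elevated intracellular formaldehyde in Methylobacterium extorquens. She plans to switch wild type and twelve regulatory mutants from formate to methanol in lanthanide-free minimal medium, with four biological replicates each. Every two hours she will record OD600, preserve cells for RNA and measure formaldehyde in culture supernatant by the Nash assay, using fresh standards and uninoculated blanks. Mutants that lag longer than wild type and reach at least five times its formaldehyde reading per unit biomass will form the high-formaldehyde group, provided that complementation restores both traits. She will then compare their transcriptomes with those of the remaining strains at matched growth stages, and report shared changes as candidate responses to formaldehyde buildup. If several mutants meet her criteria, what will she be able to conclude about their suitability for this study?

Where formaldehyde is made determines what this measurement means. Without lanthanides, M. extorquens oxidizes methanol mainly through the calcium-dependent enzyme MxaFI in the periplasm. The formaldehyde can then enter the cytoplasm for further metabolism or escape into the medium. Supernatant formaldehyde therefore need never have been in the cytoplasm.

Consider two mutants. One disposes of cytoplasmic formaldehyde poorly, so it accumulates inside and leaks out. The other releases excess from the periplasm while its cytoplasmic enzymes keep the internal level low, and it lags because its missing regulator also controls assimilation. Both could meet the criteria. Formaldehyde does cross membranes, so a high external concentration makes internal stress more plausible, but the internal level still depends on the balance between entry and consumption.

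Dividing by biomass adds another difficulty. If wild type has reached an OD of 0.5 while a mutant remains at 0.1, identical formaldehyde concentrations give the mutant five times the reading per unit biomass. The lag alone can thus satisfy what looks like a second, independent criterion.

Her controls do settle other doubts. Fresh standards and uninoculated blanks address calibration and formaldehyde arising in the medium, while four replicates guard against an odd culture. Complementation makes a secondary mutation very unlikely, but it would restore both traits in either of our imagined mutants. Matching growth stages reduces expression differences caused by growth, yet does not establish what the cells were exposed to when sampled.

She can therefore conclude with good confidence that the mutations cause a longer lag and more extracellular formaldehyde per unit biomass. Some of these strains may well be suitable, but she will not yet have shown that any has elevated intracellular formaldehyde. She should treat them as candidates, and admit them to the group only after a cytoplasmic readout, such as a formaldehyde sensor calibrated in each strain, shows an increase over the comparison strains at the stages used for RNA.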